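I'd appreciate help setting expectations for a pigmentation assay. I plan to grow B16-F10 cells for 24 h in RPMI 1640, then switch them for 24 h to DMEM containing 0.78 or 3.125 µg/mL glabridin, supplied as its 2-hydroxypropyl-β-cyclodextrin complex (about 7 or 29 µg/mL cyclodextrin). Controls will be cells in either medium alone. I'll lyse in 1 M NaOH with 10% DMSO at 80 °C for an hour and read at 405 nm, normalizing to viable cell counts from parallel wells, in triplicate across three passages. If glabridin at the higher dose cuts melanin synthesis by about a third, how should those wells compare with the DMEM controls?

Your melanin starts as tyrosine, which is several times more plentiful in DMEM than in RPMI, so the switch should drive fresh pigmentation. Could the cyclodextrin alter that independently? At 29 µg/mL it is roughly 20 µM, whereas appreciable cholesterol extraction generally takes millimolar concentrations. It is also far too dilute to sequester much tyrosine, and dilution favours release of its glabridin. A meaningful carrier effect is unlikely.

The pigment then either stays in the cells or is exported and discarded with the medium. Export becomes more important in longer, heavily pigmented cultures, and it would change your percentage only if the retained fraction differed between treatments. Hot NaOH with DMSO should dissolve the retained melanin comparably in all wells, and your parallel counts correct for growth differences. The lysate also includes older pigment and some cellular background, which soften the contrast, but starting from pale RPMI cultures limits this. If those made up a quarter of the control signal, a one-third cut in synthesis would read as 25%.

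Expect the higher-dose wells to contain less melanin per cell than the DMEM controls, at roughly 70 to 80% of their reading and probably still above the RPMI wells. Comparing the increases over the RPMI baseline should bring the reduction closer to a third.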